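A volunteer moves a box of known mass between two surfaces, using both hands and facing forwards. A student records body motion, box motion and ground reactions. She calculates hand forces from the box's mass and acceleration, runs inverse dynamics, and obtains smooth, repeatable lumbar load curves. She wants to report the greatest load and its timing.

**Which results should she doubt?** She should doubt the first and last quarters of handling, when a surface shares the weight. Peaks there tend to run high, by up to roughly 25%, and slide towards pickup or placement.

**How can she test them?** She can measure hand forces, or check that the maximum vertical pelvis residual, the model's artificial balancing force, stays under 5% of peak net external force. Whole-phase averages can conceal the error.

**Is this bias universal?** Findings differ between laboratories, so she should check her own recordings.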